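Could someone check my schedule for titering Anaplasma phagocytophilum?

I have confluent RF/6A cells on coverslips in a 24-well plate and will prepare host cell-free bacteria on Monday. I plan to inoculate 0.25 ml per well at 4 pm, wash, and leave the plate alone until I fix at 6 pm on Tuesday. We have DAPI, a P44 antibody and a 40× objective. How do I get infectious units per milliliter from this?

Add one step: put chloramphenicol in every well at 8 am on Tuesday, 16 h after infection.

Vacuoles do not merge, so each represents one infectious unit as long as none has emptied. However, exocytosis begins at roughly 18 h, which is 10 am for you. By evening you would have lost many primary vacuoles and gained secondary ones, leaving a count about four times too small. You cannot reliably scale that back up. Chloramphenicol prevents the loss because exocytosis depends on bacterial protein synthesis.

1. Prepare duplicate twofold dilution series as soon as the bacteria are ready. An hour in medium at 37°C costs about half their infectivity, and qPCR will not reveal that loss.
2. Inoculate at 4 pm, spin at 1,000 × g for 3 min, and incubate for 1 h.
3. Wash twice with warm buffer, add antibiotic-free medium, and return the plate to 37°C with 5% CO₂.
4. At 8 am, add chloramphenicol to 105 µM (34 µg/ml) and leave it on.
5. At 4 pm, fix in ice-cold methanol for 10 min. Your 6 pm slot also works with the drug present.
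6. Stain, and count vacuoles positive for both DAPI and P44. Average four fields per dilution, choosing wells with fewer than 50 vacuoles per 40× field.
7. Multiply the mean by (well area ÷ field area) and by the fold dilution, then divide by 0.25 ml.

Each dilution should give half the count of the previous one. Also fix parallel wells in paraformaldehyde and stain for vimentin, which outlines vacuoles, and the late marker APH_0032. You want full vacuoles beside the nucleus that lack APH_0032. Empty, marker-positive vacuoles at the cell surface, or groups of single-bacterium vacuoles, suggest a late or failed block.

These times rest on one strain. If yours may differ, transfer hourly supernatants to fresh cells and schedule the drug about two hours before release begins.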